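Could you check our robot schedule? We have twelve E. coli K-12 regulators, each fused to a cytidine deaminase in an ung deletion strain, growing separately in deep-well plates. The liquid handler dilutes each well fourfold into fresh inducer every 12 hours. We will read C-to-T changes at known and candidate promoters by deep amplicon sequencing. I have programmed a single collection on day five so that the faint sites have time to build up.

Those repeated dilutions add up to about eighteen generations of competition within each well. Although edits are inherited, their frequency can peak early and then drop across promoters under continued induction, probably because edited cells get outgrown. Day five could erase your faint sites.

Have the robot set aside samples for freezing at 12, 24, 36, 48 and 72 hours. For each regulator, plot the most edited base of several strong and weak known targets, then screen candidates at the maximum. If only one collection is possible, make it 24 hours, as a provisional choice.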